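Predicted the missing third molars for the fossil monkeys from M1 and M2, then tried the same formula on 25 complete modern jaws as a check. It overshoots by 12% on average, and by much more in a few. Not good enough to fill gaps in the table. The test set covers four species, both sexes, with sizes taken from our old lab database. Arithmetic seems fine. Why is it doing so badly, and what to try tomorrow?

Most likely the rule doesn't fit your monkeys. M3 = 2 × M2 − M1 assumes the size increase continues, but it often levels off or reverses, especially in guenons.

1. Plot percentage error by species and sex. Consistent overshoots within species point to biology and call for recalibration.

2. Remeasure the five worst jaws and five good ones, checking tooth identity and that size means the same thing throughout. Any database error in M2 is doubled in the prediction.

3. Run the 25 jaws separately for length and area. Width can change differently along the row, so the error could differ or even reverse, though neither measure need fit better.

4. Regress log M3 area on log M1 and M2 areas in the fossils' closest living relatives, adding jaws if possible, and do likewise for lengths. Test by leaving out one species at a time, and compare with M2 alone.

If that's accurate enough, report flagged estimates with prediction intervals. Otherwise, leave the gaps and compare M1 and M2 only.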